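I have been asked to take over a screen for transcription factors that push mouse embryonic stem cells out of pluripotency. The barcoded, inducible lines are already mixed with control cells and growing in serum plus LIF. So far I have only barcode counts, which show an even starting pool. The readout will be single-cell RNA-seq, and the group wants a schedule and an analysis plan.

My instinct is to wait several days, since LIF opposes differentiation. But potent factors reshape expression within 12–24 hours anyway. Their cells then divide less and die more while their neighbors keep multiplying. Relative representation falls roughly as exp(−Δr × t), with Δr the net growth deficit. One lost doubling daily leaves half on day 1 and an eighth on day 3. Waiting would cost me my best hits.

So my main harvest goes at about 24 hours. If I can afford another, I'll put it near 72 hours for slower factors, keeping early hits even if they vanish. I could deplete SSEA-1-positive cells then, retaining unsorted controls, though that remedy is untested.

The timing rests on thin evidence from one cell background, so I'll first induce a few known strong and weak factors separately. I'll measure markers, cell counts, and death at 12, 24, 48, and 72 hours and take the earliest clear response. Slower induction, other cells, or a more supportive medium would mean recalibrating.

For analysis, I'll drop the screened factors' own genes and compute about 50 principal components. Each cell scores (d − mean)/SD, where d is its distance from the control centroid, and the mean and SD describe the controls' distances. I'll compare each factor with controls by Mann–Whitney test at adjusted P < 0.01, then repeat with pluripotency and lineage gene sets. Distance has no direction, so I must check separately what rises and falls.

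I'll list cell counts beside scores, because a factor can be detected yet too rare to test. Dwindling factors get individual retests.

Finally, early profiles show only incipient programs. To claim commitment, I'll need to withdraw the inducer, say after one or three days, and profile on day 7.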